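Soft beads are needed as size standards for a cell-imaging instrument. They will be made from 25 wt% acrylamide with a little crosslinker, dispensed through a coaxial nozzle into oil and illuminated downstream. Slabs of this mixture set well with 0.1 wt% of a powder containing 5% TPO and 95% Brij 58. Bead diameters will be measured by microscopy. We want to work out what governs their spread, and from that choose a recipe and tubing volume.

Each diameter records how a droplet detached. Interfacial tension γ holds liquid at the nozzle against drag and inertia. These contests are expressed by the oil's capillary number, Ca = μU/γ, and the aqueous Weber number, We = ρU²d/γ, where μ, U and ρ are the relevant phase's viscosity, velocity and density, and d is nozzle diameter. Low values give regular dripping, while high values give jets that break unevenly.

Halving γ therefore doubles both numbers. Since the powder is 95% surfactant, the slab recipe can provoke jetting, although slabs give no warning.

It follows that powder should be minimized. Dilute it in tenfold steps and keep the lowest level that gels reliably by photorheology, trying 0.001 wt% if you lack data.

Curing must then rely on concentration and time. Retain 25 wt% monomer and choose an exposure t of at least ten film gel times, initially about 20 minutes. For total flow Q, illuminated volume is V = Qt, so 3 mL/h requires 1 mL.

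These starting values come from another monomer, and the mechanism is inferred. Verify conversion by FTIR and a diameter coefficient of variation below 10%.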